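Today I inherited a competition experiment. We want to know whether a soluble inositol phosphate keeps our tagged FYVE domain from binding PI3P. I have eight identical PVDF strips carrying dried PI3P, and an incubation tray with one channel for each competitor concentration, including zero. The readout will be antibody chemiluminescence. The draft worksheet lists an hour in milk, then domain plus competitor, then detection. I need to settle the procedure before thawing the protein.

I need a clear signal without competitor, and that initial hour in milk could diminish or abolish it, perhaps by shielding the PI3P. I will therefore merge the first two steps. Each channel gets fresh 5% skimmed milk in PBS with 0.1% Tween 20, the domain at 2 µg/mL and its dose of competitor. Only then do the dry strips go in, rocking for 1.5 hours at room temperature. Since evidence for this is sparse, I will also pre-block an extra competitor-free strip, match its binding time and image everything together.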